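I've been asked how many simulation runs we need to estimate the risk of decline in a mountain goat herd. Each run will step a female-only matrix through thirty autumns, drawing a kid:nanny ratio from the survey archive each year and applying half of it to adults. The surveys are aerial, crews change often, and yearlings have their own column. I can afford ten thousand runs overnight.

Every run will inherit a ratio whose bottom half rests on a judgment of appearance. When neighbouring categories leak into one another by varying amounts, such a ratio acquires both bias and spurious variation. Resampling treats both as biology, however often I repeat it.

In wild sheep, yearlings of both sexes are probably often logged as adult females. I suspect the same of goats, whose sexes both carry slender horns. My simulated herd would get too few kids, along with bad years that merely reflect who was flying. Ten thousand runs would give a very precise overestimate of risk.

I can test the suspicion in years with comparable coverage. Total yearlings should be near the previous year's kids times their survival, and repeated zeros or shortfalls would suggest that the column can't be trusted.

The run count is ample, so my effort goes into the inputs. I'll recompute each archived year as R = kids / (nannies + all yearlings) and draw from those values. Female kids will be 0.5 × R × (A + 2Y), taking adult and yearling females from the same autumn as the kids. Pooling alone would deepen the pessimism, so each nonbreeding yearling female has to count twice, once for herself and once for a male, assuming that flights encounter them equally.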